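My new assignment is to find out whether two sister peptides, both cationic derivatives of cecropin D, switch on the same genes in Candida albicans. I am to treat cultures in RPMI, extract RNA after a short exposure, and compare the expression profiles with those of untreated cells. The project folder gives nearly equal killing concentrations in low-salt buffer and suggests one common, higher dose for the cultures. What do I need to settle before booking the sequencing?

The gene lists will depend heavily on how hard each culture is hit. If one peptide perforates the cells and the other barely affects them, I could mistake a difference in severity for a difference in mechanism.

Similar buffer potency does not protect me. One cecropin D derivative inhibits dilute RPMI cultures by 90% with no increase over its buffer killing concentration, yet a close analogue needs about a thirtyfold increase. This is known for just that pair in one strain, so I need curves for my own material.

First, I will make twofold dilutions of each peptide in RPMI over 0.4–100 μM, ensuring that some fall below its buffer value. I will include untreated cells and use the density and exposure planned for the RNA harvest. Needing plenty of cells for a brief treatment is no automatic reason to add more peptide.

Second, I will read XTT reduction, locate the concentration that cuts it by 90%, and take candidates from below that point.

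Third, I will stain those candidates with Sytox Orange, looking for partial inhibition with most membranes intact. If neighbouring dilutions straddle that condition, I will try smaller steps between them.

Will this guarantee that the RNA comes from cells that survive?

No. It shows that the cells are affected and mostly intact at harvest, but a cell that excludes dye may still fail to grow again. Since I want to describe a sublethal response, my fourth step is to count colonies at the candidate doses alongside the untreated control.

Finally, I will repeat the titration if getting enough RNA forces me to change the density or timing. I will book the sequencing once each peptide has its own qualifying dose, and I will accept a dose below the buffer killing concentration if that is where the curve puts it.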